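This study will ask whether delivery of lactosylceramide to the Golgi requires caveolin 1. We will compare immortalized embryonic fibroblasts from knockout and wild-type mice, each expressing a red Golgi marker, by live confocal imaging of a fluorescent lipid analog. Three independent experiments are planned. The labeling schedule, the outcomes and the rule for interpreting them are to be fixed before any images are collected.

The usual first attempt would be a 15-minute pulse, with matching images taken to mean that caveolin 1 is dispensable. However, some lines of this kind diverge only after hours, with lipid near the nucleus in wild-type cells and in late endosomes or lysosomes in knockouts.

Our main condition will therefore be 5 µM albumin-complexed BODIPY-lactosylceramide for 3 hours at 37 °C, a wash, and a 1-hour chase at 37 °C. Cold binding and the short pulse will be controls. A blinded analyst will calculate the fractions of probe signal overlapping the Golgi marker and 20 nM LysoTracker Deep Red, averaged within each experiment.

Published outcomes are inconsistent across laboratories, so a pilot will first test for extra lysosomal overlap confined to the long load. Such overlap would not by itself show blocked Golgi delivery, since slower exit from lysosomes is also a possible explanation.

We will conclude that caveolin 1 contributes to Golgi accumulation of added lipid only if Golgi overlap falls in knockouts and recovers when the protein is restored near endogenous levels.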